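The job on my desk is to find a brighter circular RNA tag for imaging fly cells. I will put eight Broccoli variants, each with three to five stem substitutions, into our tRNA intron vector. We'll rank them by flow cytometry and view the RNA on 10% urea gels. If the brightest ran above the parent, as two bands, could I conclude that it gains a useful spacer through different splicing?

That story would rest on converting distance travelled into nucleotides, across molecules that I have deliberately made different. The conversion assumes that denaturation erases everything except length. With a covalently closed strand, some structure may survive and affect its passage through the pores.

Stem substitutions are chosen to influence folding, and all of mine end up in the circle. A variant of normal length might well look longer. I would then attribute its brightness to a spacer that doesn't exist, and waste the next round of designs on spacer lengths.

I could conclude only that it is brighter and migrates more slowly. A handful of substitutions can slow a tRNA intron circle repeatably without touching the junction, and a doublet need not contain two junctions. The evidence comes from one reporter, so I can't say how aptamer stems will behave, but conformation or base modification should be my working explanation.

For every shifted variant, I will predict the circle assuming normal cuts, reverse transcribe the RNA, and amplify across the join with divergent primers. I'll sequence the two bands separately, with the parent for comparison. A real spacer should appear as extra bases at the junction. Unless I see them, different splicing stays out of my report.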